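A clear streak can cut through a bacterial lawn well away from any spot where an antimicrobial was made. The lawn is poured in molten agar, which probably carries poorly diffusing peptide across the plate, so the wrong producer may be credited. More generally, the step that reveals a deposit can also remove it from its place.

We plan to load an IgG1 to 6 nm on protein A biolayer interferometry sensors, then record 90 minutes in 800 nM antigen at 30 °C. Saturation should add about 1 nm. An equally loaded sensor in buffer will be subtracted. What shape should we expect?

Once again, a deposit without a permanent anchor meets the liquid used to assay it, and may not remain where we count on finding it. The antibody stands in for the peptide and the antigen solution for the overlay. Any antibody that departs lowers the signal, making binding seem smaller and sooner finished.

The trigger differs from pouring, which is why a buffer dip is an inadequate control. For some antibodies, antigen binding itself hastens release from protein A. An unaffected pair should rise and stay level, whereas an affected pair rises, flattens and falls. An extra loss of a tenth of this load would erase 0.6 nm, even beside a stable reference.

Only testing tells which shape applies. Record equally loaded sensors in 800 nM antigen, unrelated protein and buffer for up to two hours. If only the antigen trace declines faster than the raw reference, even while remaining above it, measure the kinetics with antibody coupled covalently to amine-reactive sensors.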